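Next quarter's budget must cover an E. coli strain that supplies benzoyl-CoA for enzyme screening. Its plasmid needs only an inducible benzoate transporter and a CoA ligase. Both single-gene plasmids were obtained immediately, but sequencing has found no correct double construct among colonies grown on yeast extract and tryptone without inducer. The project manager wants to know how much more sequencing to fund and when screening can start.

The telling detail is that the genes fail only together, when they complete a route into a thioester the host cannot use.

Let a be the fraction of correct assemblies and s their survival relative to incorrect ones. The fraction of correct colonies is p = as/(as + 1 − a), and finding one takes 1/p colonies on average. As s approaches zero, no sequencing budget is enough.

Survival plausibly depends on free CoA. Promoter leak and trace substrate from yeast extract trap it at rate v, while growth replenishes it and a consumer releases it. If v persistently exceeds replenishment plus release, the small pool empties. Since v is only a trace flux, even weak release could restore survival.

Fund a rebuild with biphenyl synthase, or a suitable thiolase and dehydrogenase, already on the plasmid when the two genes meet. Include assays confirming uptake and activation, and allow for the consumer's background in later screens. This mechanism is inferred and gives no numerical value for p, so set the schedule after a small batch from the new design.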